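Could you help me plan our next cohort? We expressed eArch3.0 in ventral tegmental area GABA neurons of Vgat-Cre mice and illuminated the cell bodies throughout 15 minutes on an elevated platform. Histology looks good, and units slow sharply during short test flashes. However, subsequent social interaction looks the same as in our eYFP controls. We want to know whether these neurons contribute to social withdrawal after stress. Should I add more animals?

Such data can arise when inhibition starts strongly and then fades, as eArch3.0's can within a minute in these cells. Short flashes would miss that, and extra animals would not fix it. Switch to eNpHR3.0 with about 10 mW of continuous 561 nm light, which can hold firing down for half an hour. Support is sparse and other labs' experience varies, so run an optrode pilot first. Compare lit and unlit platform firing over seconds initially, then minute by minute. Proceed if the early suppression persists through minute 15.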